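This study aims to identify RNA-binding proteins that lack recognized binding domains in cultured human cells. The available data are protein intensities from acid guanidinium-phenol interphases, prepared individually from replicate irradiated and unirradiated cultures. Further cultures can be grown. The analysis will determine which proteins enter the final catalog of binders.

Existing hits will be designated UV-enriched candidates, because irradiation raises free-protein recovery beyond what individually extracted controls capture. New SILAC cultures, irradiated (CL) and unirradiated (nCL), will be pooled equally before extraction. Candidates will be ranked by recovered abundance and by the bound-to-free ratio, (CL − nCL)/(2 × nCL), with values under 1 considered unreliable. Catalog entry will additionally require an RNase-dependent shift, defined as a stronger immunoblot band at the normal mass than in an equal untreated aliquot. Proteins lacking this shift will remain unconfirmed pending an independent assay in cells.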